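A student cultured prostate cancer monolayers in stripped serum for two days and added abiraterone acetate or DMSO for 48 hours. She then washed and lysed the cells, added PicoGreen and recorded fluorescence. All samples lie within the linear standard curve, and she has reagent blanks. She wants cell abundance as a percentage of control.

Dividing treated by control fluorescence is standard, and it misleads when treatment alters signal per cell. That happens with alamarBlue in androgen-deprived prostate monolayers, where abiraterone acetate can boost dye reduction without adding cells, unnoticed by cell-free controls.

Here, however, PicoGreen binds DNA in a lysate, so cellular reducing activity plays no part. Signal is S = B + kD, where B is background, D is DNA and k is shared across wells. Subtracting B and dividing cancels k. She can report 100 × (treated − blank)/(DMSO − blank) as DNA-estimated cell abundance.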